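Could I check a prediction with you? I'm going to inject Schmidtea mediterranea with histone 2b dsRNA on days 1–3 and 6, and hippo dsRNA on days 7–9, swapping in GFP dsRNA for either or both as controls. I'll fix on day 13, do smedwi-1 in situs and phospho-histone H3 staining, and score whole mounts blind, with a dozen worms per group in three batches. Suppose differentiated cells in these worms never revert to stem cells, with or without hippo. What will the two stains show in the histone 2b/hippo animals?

Neoblasts need fresh histone whenever they replicate their DNA, so histone 2b RNAi eliminates them quickly, in roughly a week. They're the cells that express smedwi-1 transcript, and they're the only dividing somatic cells, so they also supply the phospho-histone H3 signal. Once they're gone, restoring either stain would take surviving neoblasts or new ones made from differentiated cells, and you've ruled out the second route.

I do wonder whether the two dsRNAs could compete for the silencing machinery. To change the prediction, though, hippo dsRNA would have to relieve the histone knockdown early enough to rescue neoblasts. Histone 2b gets four doses and a six-day head start, so those cells should be mostly lost or doomed by day 7, and planarian RNAi generally persists well beyond the six days remaining. Competition in the other direction would just make the double knockdown resemble histone 2b alone, which is what we'd predict anyway.

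So on day 13, I'd expect the histone 2b/hippo animals to show little or no smedwi-1 staining and almost no phospho-histone H3-positive nuclei, just like the histone 2b/GFP animals. The GFP/GFP and GFP/hippo worms should retain abundant smedwi-1 cells through the parenchyma and plenty of mitoses, possibly more with hippo RNAi. Removing hippo won't bring either stain back when there are no stem cells left to act on.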